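Equal colour readings seem to show that two bacterial films took up equal amounts of crystal violet. But the reading includes only dye that ethanol releases. A treated film can hold more back, so its extra staining stays unnoticed in the vessel.

Low readings also mislead when cultured cells break down a fluorescent version of the lipid sulfatide. Most products pass into the surrounding medium, and a cell extract understates the activity. Each assay treats the portion collected as though it were everything.

**Exercise**

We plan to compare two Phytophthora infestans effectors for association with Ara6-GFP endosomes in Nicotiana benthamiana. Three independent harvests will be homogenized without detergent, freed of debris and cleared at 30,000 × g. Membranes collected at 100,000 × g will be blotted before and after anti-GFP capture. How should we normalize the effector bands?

**Solution**

First ask what the bands represent. Part of the sample leaves before measurement, and arithmetic cannot restore an unknown, selective loss. Like the stained vessel or the spent medium, the clearing pellet holds uncounted target, probably in larger endosomal compartments. Association will be underestimated, and either effector could wrongly be scored negative. Dividing by bait won't repair this, since the remaining compartments need not carry typical loads.

In this system, effectors co-purify predominantly from the 30,000 × g pellet and poorly from the faster one, although both crude pellets can show bait and effector. Use the slower pellet as the primary fraction. Resuspend both without detergent, capture separately, and load eluates representing equal tissue. For each effector and pellet, report total captured effector and its ratio to captured Ara6. Measure both pellets directly, because there is no established factor for converting one into the other.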